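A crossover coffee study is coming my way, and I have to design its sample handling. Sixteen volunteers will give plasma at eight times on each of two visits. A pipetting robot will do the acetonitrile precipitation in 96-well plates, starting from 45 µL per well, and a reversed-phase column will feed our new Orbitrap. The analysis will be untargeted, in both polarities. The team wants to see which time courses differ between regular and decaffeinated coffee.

Small changes within a person are easily lost in preparation scatter, and a robot dispensing plain acetonitrile would still give me weaker, more variable peaks than I need to accept. In reversed-phase plasma profiling, 1% formic acid before precipitation raises average signal in both polarities and tightens replicates, mainly in positive mode. Plates and repeated visits leave me with the same extraction, so I'll use it here.

The deck needs one extra reservoir. The robot will add 5 µL of 10% aqueous formic acid to each 45 µL, mix, and only then dispense four volumes of cold acetonitrile. Chilling, spinning and supernatant transfer will follow as usual.

Dosing the acid into the acetonitrile would save a step, but controls variability slightly less well. Putting it in the collection plate would not raise signal at all.

I'll stagger both additions identically so that every well has equal acid contact, and keep each volunteer's visits on one plate. The separate acid step goes into the script for all sample, blank and pooled control wells.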